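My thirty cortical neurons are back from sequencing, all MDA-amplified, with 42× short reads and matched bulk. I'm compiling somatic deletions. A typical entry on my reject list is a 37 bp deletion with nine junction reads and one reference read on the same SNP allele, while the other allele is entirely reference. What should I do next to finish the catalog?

Reopen that reject list. A lone reference read is often a mismapped or mis-clipped deletion read, and rejecting on it costs almost a third of true deletions. Accept one on the deletion haplotype, with no junction reads on the other.

Then control artifacts per neuron. Divide candidates with c supporting reads by positions with c phaseable reads, and fit this rate as k1 + k2·exp(−k3(c−2)), all parameters nonnegative. Keep calls reaching the lowest support at which the exponential contributes under 10% of the rate, both summed from there upward. Exclude neurons without a decaying fit.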